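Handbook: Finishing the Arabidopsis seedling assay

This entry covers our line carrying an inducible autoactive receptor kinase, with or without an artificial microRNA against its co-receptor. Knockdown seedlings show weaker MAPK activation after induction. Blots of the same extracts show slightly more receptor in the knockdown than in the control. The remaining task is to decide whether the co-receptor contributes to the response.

1. Read the receptor blot first, because a knockdown that depletes the receptor can imitate a signalling defect. Here the receptor rises slightly, so shortage cannot explain the weaker response and the standard analysis applies.
2. Confirm co-receptor knockdown by qPCR, including close relatives, so the effect is assigned to the right gene.
3. Normalise activated MAPK to loading and compare independent seedling batches, to account for handling variation.
4. Record a consistent decrease as evidence that the co-receptor contributes to signalling, since the response fell despite ample receptor.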